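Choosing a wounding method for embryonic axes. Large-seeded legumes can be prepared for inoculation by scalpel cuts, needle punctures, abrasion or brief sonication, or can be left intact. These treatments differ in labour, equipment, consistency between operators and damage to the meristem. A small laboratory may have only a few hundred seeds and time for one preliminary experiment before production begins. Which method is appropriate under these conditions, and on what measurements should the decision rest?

I'd use a few shallow punctures with a fine needle around the regenerating region. This is cheap, puts wounds where shoots arise and usually spares the meristem. A sleeve exposing 0.5 to 1 mm of the tip keeps operators consistent.

Sonication is better for large batches if you have a bath. Scalpel cuts suit skilled hands working on cotyledonary nodes, while abrasion is hardest to standardise.

For the pilot, compare intact axes, about five punctures, and roughly 20 seconds of sonication (or scalpel cuts if there is no bath). Use 40 axes each, spread over four dishes and shared between operators, with identical inoculum and co-cultivation. Keep another 15 uninoculated to check the medium, but judge regeneration on the inoculated groups, without selection. Inoculation often reduces shoot formation, yet can increase it in pricked immature camelina embryos. That may not hold for legumes, so measure the combination directly.

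Using GUS or a fluorescent reporter, measure:

- The proportion expressing in the meristem region after three to five days.
- The proportion surviving and producing shoots at two to three weeks.
- The proportion with positive shoots or sectors in new growth at four to six weeks.
- The handling time per batch.

Base the decision on positive new growth per starting axis, since total transient staining rewards damaging treatments. A pilot this small reveals only large differences, so if results are close, take the simplest method, including no wounding.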